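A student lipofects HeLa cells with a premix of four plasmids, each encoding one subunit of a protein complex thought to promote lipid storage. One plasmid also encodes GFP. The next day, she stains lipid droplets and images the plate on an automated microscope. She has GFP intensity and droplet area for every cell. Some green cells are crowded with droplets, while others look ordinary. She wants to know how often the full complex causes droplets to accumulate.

**1. How does a well come to contain such different green cells?**

Lipofection can deliver thousands of plasmid copies to a cell, but uptake does not guarantee expression, so cells express different subsets of a premix. With four plasmids, perhaps only a third of expressing cells detectably express them all. GFP vouches for its own plasmid alone, and ordinary-looking green cells may simply lack a subunit. Extra DNA tends to add toxicity without repairing this.

**2. How should she measure the response?**

Most importantly, she should give each plasmid its own reporter and require all four.

- Choose colors that avoid the droplet stain, combining genes onto fewer plasmids if channels run short.
- Image single-plasmid wells for spectral unmixing.
- Set each threshold using a well given every plasmid except that one.
- Segment live, individual cells and report any-positive and all-positive fractions separately.
- Score droplets in all-positive cells, comparing them with partial and negative cells.
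- Before the main run, pilot fixed total DNA against a full dose of each plasmid. Compare all-positive yield, geometric mean intensity and toxicity, and choose the number of fields from the all-positive fraction.

**3. What can her existing images tell her?**

They allow only an estimate. Let c be the all-positive share of expressing cells, and q the share of partial cells showing GFP. If n plasmids behave alike, q lies between 1/n and (n−1)/n. Then:

Complete fraction = GFP-positive fraction × c/[c + q(1−c)].

Taking c as one third, roughly 40-65% of her green cells are complete, though she cannot tell which. That value of c rests on limited evidence from one cell line and lipid reagent, so she should measure her own in a parallel four-color well. Efficient transfection may raise it, while dim reporters can make complete cells look partial.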